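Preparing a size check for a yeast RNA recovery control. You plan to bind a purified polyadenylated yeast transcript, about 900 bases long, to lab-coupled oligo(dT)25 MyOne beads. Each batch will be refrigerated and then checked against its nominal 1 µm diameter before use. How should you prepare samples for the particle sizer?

Suspend and dilute the beads in lysis/binding buffer (per litre, 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS, pH 7.5). They stay single when stirred in it. Deionized water, although free of screening salt, produces clumps of several micrometres within minutes despite stirring, so good batches can fail. Refrigeration causes clumping even in buffer. After storage and before each check, probe-sonicate 0.4 L at 52.3 kW/m³ for 1 minute. If the control needs intact RNA, sonicate first and load afterwards. Judge each batch by its size in buffer.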